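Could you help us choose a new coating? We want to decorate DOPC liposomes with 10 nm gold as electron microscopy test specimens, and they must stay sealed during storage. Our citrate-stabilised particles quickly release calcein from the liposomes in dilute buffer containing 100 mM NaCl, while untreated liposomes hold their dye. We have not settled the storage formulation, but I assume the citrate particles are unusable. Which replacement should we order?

Ordering now could mean discarding particles that would work. Citrate-stabilised gold can make DOPC leak in saline yet attach with negligible leakage in low salt. Your untreated liposomes cannot reveal this, because damage that needs both gold and salt never appears with salt alone. Find out first whether changing the medium is enough.

1. Make one batch of liposomes containing 50 mM calcein in 3 mM citrate, and pass it through a size exclusion column into buffered sucrose.
2. Measure the osmolarity of the loading solution. Match a sucrose medium and an NaCl medium to it, with the same buffer and pH.
3. Follow fluorescence in both media, with and without gold, at the particle-to-lipid ratio your specimens need. Your purchase depends mainly on this comparison.
4. Repeat in buffer with neither osmolyte, alongside a blank for osmotic leakage, to learn whether sugar is itself protective.
5. Finish with Triton. Percentage release is 100 × (F − Fblank)/(FTriton − Fblank), where F is the sample reading, FTriton is the lysed reading and Fblank comes from gold-free liposomes in that medium.
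6. Examine attachment and aggregation in each medium by electron microscopy, light scattering and the plasmon peak. Sealed liposomes may or may not be decorated.

If release occurs only in NaCl and the gold attaches in sucrose, keep your particles, formulate in buffered sucrose and confirm retention over the intended storage period. Warn users that dilution into saline could start leakage. If release occurs in both media, removing salt will not rescue the formulation, and screening coatings makes sense.

Direct evidence for the salt effect is limited to one particle size and one salt concentration, so do not assume a safe threshold. Test your final formulation, and put any replacement coating through both media too.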